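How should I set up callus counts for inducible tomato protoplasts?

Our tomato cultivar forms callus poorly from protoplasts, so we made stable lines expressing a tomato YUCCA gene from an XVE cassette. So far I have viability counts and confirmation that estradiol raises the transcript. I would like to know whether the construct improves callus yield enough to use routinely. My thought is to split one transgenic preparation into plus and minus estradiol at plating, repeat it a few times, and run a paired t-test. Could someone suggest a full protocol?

Best answer: Build the experiment around comparisons with your untransformed cultivar. XVE can leak, and small amounts of a YUCCA enzyme may promote callus while large amounts lose the benefit. Your paired test could then suggest inhibition when the construct is already helping without estradiol.

1. Watch a pilot culture to see when cells first divide. Use two treatment times, at plating and just before that point, because the later one can be more effective.
2. Isolate transgenic and wild-type protoplasts side by side. Plate equal densities with your usual hormones.
3. Leave one well per genotype untreated. At each time, give separate wells of each genotype vehicle or 0.1, 1 or 5 µM estradiol, all at 0.1% DMSO. That totals 18 wells. Omit 5 µM first if cells are scarce.
4. Count on day 14, or on a fixed later day if your cultivar is slower. Efficiency is calli divided by protoplasts plated.
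5. Complete three independent isolations. Average subsamples within wells and treat isolation as a block.
6. Test transgenic against wild type under every matching treatment, including untreated and vehicle, with a multiple-testing correction such as Holm's. This is the decisive step. An interaction test alone would discard a gain present at all doses. Use comparisons within the line afterward to choose dose and time.
7. Run RT-qPCR on wild-type, uninduced and induced cultures, and plot efficiency against expression. Regard the uninduced line as a possible low dose. If it beats wild type and all induced cultures, leakage may already be optimal.
8. Confirm in an independent line, since insertion site or protoplast quality could also explain a difference. Check whether low IAA concentrations mimic the gain and whether the YUC inhibitor yucasin reduces callus formation.

The evidence behind these settings is limited to one gene in Arabidopsis, and leakage varies among lines, so treat them as starting points. If your uninduced line matches wild type in transcript and yield, your plus-versus-minus comparison is sound.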